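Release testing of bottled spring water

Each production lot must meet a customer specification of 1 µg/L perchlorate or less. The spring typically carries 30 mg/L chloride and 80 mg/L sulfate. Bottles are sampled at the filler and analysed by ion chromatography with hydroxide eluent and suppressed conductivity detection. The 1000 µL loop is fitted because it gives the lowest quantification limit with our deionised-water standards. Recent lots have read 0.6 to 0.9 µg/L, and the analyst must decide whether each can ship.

1. Hold lots with these readings. The spring's ordinary anions form a tailing peak that can make perchlorate near 1 µg/L read 30–50% low, even when replicates agree. Larger injections and lower concentrations lose more.
2. Spike perchlorate-free water of matching mineral content at 1 and 5 µg/L, and inject 500, 700 and 1000 µL. Laboratories differ in how much loss they see, so check it on this instrument.
3. Divide each response by that of an equal deionised-water standard. Select a sufficiently sensitive volume with 85–115% recovery at 1 µg/L, because the higher spike can hide the problem.
4. If no volume passes, remove the anions with barium/silver/hydrogen-form cartridges. Treat blanks and low spikes too, since cleanup can lose perchlorate, and validate any reporting limit below 1.5 µg/L.
5. Divide existing readings by the recovery at the same volume and a similar level. At 60% recovery, anything above 0.6 µg/L is a probable exceedance.
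6. Confirm borderline lots by mass spectrometry or matrix-matched calibration before release, because corrections are only estimates.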